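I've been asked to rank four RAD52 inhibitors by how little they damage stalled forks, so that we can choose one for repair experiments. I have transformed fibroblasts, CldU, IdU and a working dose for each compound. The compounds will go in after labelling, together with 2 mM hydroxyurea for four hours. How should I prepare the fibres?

Effects on fork speed won't confound the ranking, because labelling ends before any compound arrives.

But I'm rewarding an unchanged signal, and that signal has a backup. When two parts each suffice to make something visible, destroying one goes unnoticed. A reversed fork pairs two labelled nascent strands, and either will stain as a whole tract. With RAD52 inhibited, MRE11 seems to take one and leave the other. The fibre evidence covers only one inhibitor, but if mine behave similarly, direct spreading could put a damaging compound first.

So I'll use S1 nuclease, familiar from gap assays, to remove the leftover strand and expose the degradation. I'll permeabilise attached cells with 0.5% Triton X-100 for 5–10 minutes, wash, and give matched dishes 20 U/mL S1 or buffer for 30 minutes at 37°C before spreading. Each compound also gets a 50 µM mirin arm to test MRE11 dependence. I'll rank on the mirin-sensitive IdU shortening in digested samples, relative to digested vehicle.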